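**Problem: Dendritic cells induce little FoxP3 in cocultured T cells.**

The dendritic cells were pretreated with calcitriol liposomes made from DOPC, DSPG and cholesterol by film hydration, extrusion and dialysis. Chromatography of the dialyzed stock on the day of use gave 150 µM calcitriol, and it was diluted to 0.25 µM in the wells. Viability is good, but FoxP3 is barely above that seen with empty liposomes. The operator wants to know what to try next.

Most people would first try a higher dose, and that is the right move here. Adding more stock becomes impractical when the vesicles are made of saturated DSPC and cholesterol, which keep only about 2% of their calcitriol whatever their charge. This preparation uses unsaturated DOPC, which typically keeps about 60%, and its content was measured after dialysis. The stated dose can therefore be trusted, and there is no reason to reformulate.

Run an ordinary titration at 0.25, 1, 2.5 and 5 µM, since FoxP3 induction can require a few micromolar. The volume to add equals target concentration × final culture volume / stock concentration. For 1 mL cultures, that means about 1.7, 6.7, 17 and 33 µL.

Pair each dose with empty liposomes at the same lipid concentration, run free calcitriol alongside, and keep monitoring viability. Choose the lowest dose that gives a clear, reproducible response. If neither form of calcitriol works anywhere in the range, examine the coculture conditions and the FoxP3 staining.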